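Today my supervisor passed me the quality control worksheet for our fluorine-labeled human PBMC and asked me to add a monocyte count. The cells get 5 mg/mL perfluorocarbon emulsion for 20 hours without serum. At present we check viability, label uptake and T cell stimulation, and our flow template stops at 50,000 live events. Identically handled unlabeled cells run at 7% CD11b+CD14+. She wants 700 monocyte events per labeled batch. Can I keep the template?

On paper the template gives me 3,500 monocytes, but that assumes labeling preserves composition. I should expect only about 0.06–0.12 times the control frequency, which would leave roughly 200–400 events. This can happen despite scraping ultra-low-attachment flasks, and all three existing checks could still pass.

I will size the run as target / (baseline × 0.05), so 700 / (0.07 × 0.05) gives 200,000 live events. Allowing for 85% viability and 60% retention through staining and gating, I should stain about 400,000 cells. The stopping gate will become the monocyte gate.

Since the size of the drop is poorly established, I will run labeled and unlabeled pairs from several donors under our real transport conditions, then set the factor just under the smallest ratio.

The worksheet also needs a separate entry for absolute monocyte yield against the control. Staining a cold EDTA rinse of the harvested flask will test for stuck cells, and CD64 with HLA-DR will reveal CD14-dim ones. If monocytes are being left behind, longer acquisition cannot make the remainder representative.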